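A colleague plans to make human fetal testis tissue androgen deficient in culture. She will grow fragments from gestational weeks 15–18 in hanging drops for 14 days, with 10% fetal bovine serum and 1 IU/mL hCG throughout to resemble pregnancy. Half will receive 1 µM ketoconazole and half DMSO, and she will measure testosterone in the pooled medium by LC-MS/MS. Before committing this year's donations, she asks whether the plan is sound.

The choice to revisit is putting hCG in every drop. In serum-containing medium, ketoconazole lowers testosterone from these explants without added hCG, even in the second trimester. With hCG, there can be no clear suppression. The evidence for that is thin and results differ between labs, so she should check both conditions in a pilot, which costs far less tissue than a failed series.

She should cut testes from at least three fetuses of her target age into 1 mm³ pieces. Each fetus should supply replicate fragments to four groups: 0.1% DMSO, 1 µM ketoconazole, DMSO with hCG, and ketoconazole with hCG.

Each piece goes into a 40 µL drop of MEMα with 10% serum. The supplements are insulin-transferrin-selenium, non-essential amino acids and penicillin/streptomycin at 1× each, plus sodium pyruvate and L-glutamine at 2 mM each. She should replace the medium every 48 hours and assay early and late collections separately, because a single pool can conceal controls that stop secreting.

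For each fetus and period, she should calculate percentage suppression as 100 × (1 − treated/control), using the control with the same hCG status. Those percentages are what she should compare, since p-values also depend on scatter. Without hCG, she can expect a fall of only about a third at this age.

If suppression is weak in both media, she can try titrating ketoconazole while watching for toxicity. If controls fade without hCG, she can try a shorter culture or the lowest hCG dose that sustains them, and then confirm suppression again.

If suppression is similar or clearer with hCG, her original plan stands as the more physiological one. If hCG weakens it and controls stay productive without the hormone, she should run the main series with no hCG in the base medium.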